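A tool that covers a cell population well at one time may cover it poorly when you need it. In mouse hearts, a fluorescent marker of activated fibroblasts is reliable later in healing but initially overlooks most of them, probably because fluorescence develops late. Early sorts therefore leave activated cells among the negatives and weaken the contrast.

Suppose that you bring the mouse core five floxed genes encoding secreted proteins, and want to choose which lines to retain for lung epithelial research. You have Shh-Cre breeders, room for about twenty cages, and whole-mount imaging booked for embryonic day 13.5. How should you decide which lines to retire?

Retiring a line on a negative result presumes that the intervention was complete when it counted, since missed cells mask differences. Your mutant epithelium is like that negative fraction: it may hold cells that don't belong under its label. These could sustain branching, costing you a useful line. Waiting won't necessarily help, as it does in the heart, because the branches may already have formed.

We advise against ranking on Shh-Cre morphology alone. That early driver can miss a Wnt5a phenotype that later Sox9-Cre reveals, probably through incomplete deletion. Evidence from other labs is mixed, so check each allele separately, using a probe within its floxed exon while the scored branches form. For normal-looking lines, ideally add another epithelial driver and Cre-only controls. Until near-complete loss is documented, keep or freeze the line and record "no defect detected with Shh-Cre; requirement unresolved".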